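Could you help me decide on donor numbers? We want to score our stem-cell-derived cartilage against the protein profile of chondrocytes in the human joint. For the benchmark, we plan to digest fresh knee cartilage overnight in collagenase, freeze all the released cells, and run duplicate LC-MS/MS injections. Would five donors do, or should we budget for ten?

Before counting donors, consider that every benchmark cell will go through a long treatment while alive. Cells actively answer such treatment, and a response that they all share won't average away. In gene delivery, for example, lipid reagents provoke self-destruction in sensitive lines, so repeating the experiment just confirms poor survival that the procedure caused.

For you, the provocation is digestion, which pushes up HMOX1, cholesterol synthesis enzymes and ribosome biogenesis proteins. Ten donors would define that altered state more precisely, and you might favour engineered tissue for resembling it. Shortening the digest and blocking translation would still let unstable proteins decay.

Your benchmark cells needn't survive, so fix each donor's cartilage on dissection, in 0.1% paraformaldehyde for 2 hours at 4°C, and only then wash and digest with pronase and collagenase. Cell release still works, and coverage is about 7,000 proteins. Begin with several donors, fixing half of each sample before digestion and half after. The first halves should show far less HMOX1, and it is their variation between donors that should set your final number.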